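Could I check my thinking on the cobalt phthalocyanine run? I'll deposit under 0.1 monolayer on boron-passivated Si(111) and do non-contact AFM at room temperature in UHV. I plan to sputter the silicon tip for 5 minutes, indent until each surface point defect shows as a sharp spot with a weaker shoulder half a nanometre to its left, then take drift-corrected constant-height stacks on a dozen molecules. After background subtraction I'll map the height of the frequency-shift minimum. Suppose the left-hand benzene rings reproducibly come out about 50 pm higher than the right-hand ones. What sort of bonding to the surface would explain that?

The step I'd look at hardest is the tip preparation. A point defect should image with the symmetry of its site, so a shoulder on the same side of every defect is a picture of your tip. It indicates a second apex, slightly recessed, about half a nanometre from the main one. Your stopping criterion therefore selects a double tip.

That separation is comparable to the distance from the cobalt to a benzene ring. Since the ghost image falls to the left, the second apex sits over the molecular core when the main apex is over the left-hand rings. When the main apex is over the right-hand rings, the second hangs beyond the molecule, above bare surface. The two sides thus get different additional force curves. The frequency-shift minimum is broad, so a modest extra contribution can plausibly move it by tens of picometres, with the sign depending on how far the second apex is recessed. Subtracting a bare-surface background won't remove this molecule-dependent term, and a dozen molecules will simply reproduce it.

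A real tilt is possible, for example if one side bonded to a silicon adatom or a dangling bond at a missing boron site. But the surface is threefold symmetric, so such tilts should point in several equivalent directions. Molecules that all rise towards the left of the image, along the shoulder's axis, point strongly to the probe.

I wouldn't assign any bonding to those 50 pm, because the likeliest explanation is the double tip. Keep conditioning until defects appear as single, symmetric spots, check them before and after each stack, and repeat with independently prepared tips on differently oriented molecules. Rotating the scan frame won't help, as it doesn't rotate the tip relative to the sample. Only a height difference that follows each molecule's orientation and survives a tip change would justify an asymmetric bonding model.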